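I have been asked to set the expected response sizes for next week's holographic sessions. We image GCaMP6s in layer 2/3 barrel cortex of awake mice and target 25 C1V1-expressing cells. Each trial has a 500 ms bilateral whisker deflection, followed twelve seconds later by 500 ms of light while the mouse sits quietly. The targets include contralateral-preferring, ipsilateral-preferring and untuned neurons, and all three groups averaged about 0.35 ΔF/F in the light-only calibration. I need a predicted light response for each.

The twelve seconds between touch and light settle this for me. Inhibition recruited by a brief deflection fades far sooner than that, and even the slow GCaMP6s transient should be essentially over.

I would need separate rules for the groups if the light arrived during the deflection. In that case, cells well driven by the whiskers would reach about the sum of their two responses, while untuned and ipsilateral-preferring cells would fall roughly 0.1 ΔF/F short of theirs. That loss depends on the sensory network being active while the targets are stimulated. In our schedule it has returned to rest, so subtracting anything would make my predictions too low.

I will use the calibration as it stands and predict 0.35 ΔF/F for all three groups. For the analysis, I will take the baseline from the second before light onset, use the same response window as in the calibration, and average over trials and then over cells. The scatter among calibration sessions will give me the expected range.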